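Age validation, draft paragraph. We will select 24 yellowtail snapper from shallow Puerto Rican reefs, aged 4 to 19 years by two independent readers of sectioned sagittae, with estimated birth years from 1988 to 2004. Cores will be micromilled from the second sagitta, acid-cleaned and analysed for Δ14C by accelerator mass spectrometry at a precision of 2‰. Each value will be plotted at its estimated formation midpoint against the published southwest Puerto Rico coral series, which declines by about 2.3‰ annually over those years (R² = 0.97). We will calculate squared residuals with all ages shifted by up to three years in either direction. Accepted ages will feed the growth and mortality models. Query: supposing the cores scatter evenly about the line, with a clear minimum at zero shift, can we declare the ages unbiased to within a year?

Analytical precision is adequate. At 2.3‰ per year, a 2‰ error corresponds to about 0.9 years per fish, and averaging over 24 fish brings that contribution to roughly 0.2 years. The reference decline is tight, and the birth years lie well after the bomb peak. Milling into later growth could shift the dates, but modest overshoot should cost only months when formation midpoints are used. Both readers could share a mistake about the first annulus, although that is precisely what the radiocarbon should detect.

It can do so only if a core and the coral formed in the same year have the same Δ14C. On a straight decline, a constant carbon offset and a constant age error are indistinguishable. Fish underaged by two years would plot about 4.6‰ above the line, but if their cores were naturally 4.6‰ below the coral, they would scatter evenly around it with a clear minimum at zero shift. Neither the high R² nor more adults would reveal the cancellation.

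Shallow habitat in the same region makes a close match plausible, and such cancellation would require some coincidence. However, cores record larval and nursery waters, along with some dietary carbon, whereas the coral records one site. An offset of just 2.3‰ would consume the whole claimed tolerance, and nothing in the design measures it. Otoliths whose dates do not depend on annulus counts would measure it directly.

The result would thus be encouraging, but it clearly could not establish the one-year bound alone. The paragraph should add about six to eight archived young-of-year otoliths from comparable Puerto Rican habitats, with collection dates within the coral record, processed identically. If their offset and its uncertainty, combined with that of the fitted shift, keep the bias within a year, the declaration is justified. Until then, the ages should be described as consistent with the coral chronology, assuming no offset between otolith and coral.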